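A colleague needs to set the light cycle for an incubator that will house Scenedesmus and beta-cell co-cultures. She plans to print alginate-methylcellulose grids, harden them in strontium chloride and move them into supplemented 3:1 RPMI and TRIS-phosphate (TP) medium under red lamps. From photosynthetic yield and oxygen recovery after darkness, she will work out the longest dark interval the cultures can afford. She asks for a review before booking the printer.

Add a five-minute TP soak immediately after crosslinking. The order should be ten minutes in 70 mM SrCl₂, removal of the bath, five minutes submerged in TP, and finally the co-culture medium. For this TP, swap ammonium chloride for 0.75 g/L sodium nitrate, as those who handle these cultures find ammonium chloride harmful to the mammalian cells.

As drafted, the plan cannot produce a usable light cycle. Scenedesmus sent straight from strontium to the RPMI mixture fails to multiply and loses measurable photosynthesis within four days, however good the new grids appear. She could spend weeks adjusting lamps for algae that no longer respond. A brief rinse would also distort her answer, since it retains only around 20 percent of normal yield.

Even properly soaked algae restore oxygen more slowly, and their yield may need four to seven days to normalize. She should therefore soak all the grids, follow recovery across the whole week, and choose a dark interval that the cultures can manage on their slowest day.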